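A protein uses the same parts for several purposes, so a mutation built to remove one function often removes another unnoticed.

Consider a flexible loop in a DNA-copying enzyme. Cutting it out at the published boundaries cripples the enzyme on a hairpin substrate, and the loop seems vital. Yet the damage comes from losing one arginine at the edge, which contacts the DNA. Spare that residue and the rest can go.

Or consider a bacterial kinase that regulates polysaccharide output. Changing its tail tyrosines to phenylalanine blocks their phosphorylation and lowers output, suggesting that phosphorylation helps. In fact it inhibits. The substitution probably also removes a contact between subunits. In each case, the mutant's label describes only some of what it has lost.

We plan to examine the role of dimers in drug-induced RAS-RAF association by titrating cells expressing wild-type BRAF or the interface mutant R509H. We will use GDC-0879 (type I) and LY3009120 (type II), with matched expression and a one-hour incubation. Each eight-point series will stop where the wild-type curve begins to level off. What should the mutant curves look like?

The label "interface mutant" also describes an intention, and the structural effects may travel further. Where the polymerase loses a hold on DNA, and the bacterial kinase probably a hold on its neighbour, BRAF could lose its hold on the drug. Its curve would then move rightwards, partly beyond our doses, and exaggerate the need for dimers.

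Analogy cannot tell us which drugs are affected. It is a particular fact about R509H that type I binding weakens around four- to sevenfold, while type II compounds bind normally and can still dimerize it. Expect a weak or missing GDC-0879 response and a better-preserved LY3009120 response, with neither settling the mechanism.

Measure both drugs' binding to both purified kinase domains first. Lengthen the titration where affinity falls, record dimerization at every dose, and compare raw amplitudes as well as EC50 values. Unless dimers disappear while occupancy is maintained, report their role as unresolved.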